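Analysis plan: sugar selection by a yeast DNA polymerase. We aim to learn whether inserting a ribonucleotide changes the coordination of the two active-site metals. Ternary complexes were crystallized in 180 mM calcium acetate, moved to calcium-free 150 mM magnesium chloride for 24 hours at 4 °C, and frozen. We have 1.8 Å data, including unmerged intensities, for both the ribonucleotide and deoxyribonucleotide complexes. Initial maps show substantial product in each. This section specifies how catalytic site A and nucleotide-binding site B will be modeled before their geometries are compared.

Site A will first be modeled as a calcium/magnesium mixture. Calcium from crystallization can still fill roughly three quarters of this site after a day in concentrated magnesium. With magnesium alone in the model, we could mistake calcium's longer bonds for an effect of the sugar.

Neither magnesium at site B nor product will count as evidence that A has exchanged. Site B can exchange separately, perhaps along with the nucleotide. Product accumulates throughout the soak, whereas metal occupancy describes the moment of freezing.

Each dataset will be treated as follows.

1. We will list all cations used from purification through cryoprotection, then place calcium at 0.7 and magnesium at 0.3 as alternatives in site A.

2. We will refine these occupancies with their sum at most one and B-factors near those of the coordinating atoms. Site B and the reactant/product fractions will be refined independently. Runs from other starting ratios will test convergence.

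3. We will inspect a magnesium-only model for positive difference density or an unusually low B-factor. We will also refine calcium alone to occupancy p. Because calcium ions have 18 electrons and magnesium or sodium ions have 10, the calcium fraction of a full site is about (18p − 10)/8. A p near 0.56 is compatible with no calcium.

4. We will measure metal-oxygen distances under loose restraints, expecting about 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate values for mixtures.

5. We will look for calcium in an anomalous difference map, treating a missing peak as informative only if sulfur or phosphorus peaks appear.

Occupancies will be reported as approximate. The starting ratio rests on limited evidence from another polymerase, so we will drop calcium if there is no excess scattering. If it persists, comparing purely magnesium-bound sites will require calcium-free crystals or directly verified exchange.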